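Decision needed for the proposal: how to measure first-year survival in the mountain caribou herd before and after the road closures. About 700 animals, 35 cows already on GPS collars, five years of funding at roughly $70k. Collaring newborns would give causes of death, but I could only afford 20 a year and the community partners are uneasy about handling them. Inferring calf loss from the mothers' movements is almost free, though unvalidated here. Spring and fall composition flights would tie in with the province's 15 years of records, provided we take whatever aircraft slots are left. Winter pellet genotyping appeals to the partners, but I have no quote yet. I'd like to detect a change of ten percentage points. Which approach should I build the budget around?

Build it around the composition flights, because the province's 15 years give you a baseline you couldn't otherwise afford. Prioritise late-winter or early-spring calves per cow, match their protocol and dates, and correct for cow mortality using the collars.

Assuming $70k is annual, I'd allocate roughly:

- 55% to flights, including a charter reserve so leftover slots don't shift your dates.
- 20% to maintaining collars and checking movement-inferred births and losses against calf-at-heel sightings. That inference is mainly useful for the first month.
- 10% to a partner-led pellet pilot. Get a quote now, including pregnancy hormones, which help separate fewer births from poorer survival. Genotypes alone won't identify calves.
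- 15% to analysis and contingency.

Later fall flights could mimic a closure benefit: ratios can rise even while calves die, possibly because mothers join visible groups later than other cows. Check by fitting date and year to the province's fall ratios, then adjust to a common date, carrying the slope's uncertainty even if it is nonsignificant.

If $70k covers all five years, keep one annual flight plus the movement analysis. Skip newborn collars unless cause of death becomes the main question, since 20 a year would detect only changes of around 30 points.

Don't promise ten points from the flights either, because ordinary annual variation can be that large. Simulate power from the provincial records and state the change you can detect. Include a nearby herd without closures if possible, so a few mild winters aren't mistaken for success.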